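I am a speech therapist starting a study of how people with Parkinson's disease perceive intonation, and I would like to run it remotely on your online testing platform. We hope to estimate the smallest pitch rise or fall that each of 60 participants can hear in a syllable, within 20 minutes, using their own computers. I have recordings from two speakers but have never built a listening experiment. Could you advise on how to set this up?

I would use an adaptive task in which participants hear two versions of a syllable, one flat and one gliding, and choose which changed in pitch. Take a 400 ms syllable such as "ma" from each speaker and resynthesise both versions in Praat, matching duration and loudness. Centre glides on the speaker's typical pitch, randomly shifting each sound by up to two semitones so that height is unhelpful.

Start with an eight semitone glide, shrinking it after two consecutive correct answers and enlarging it after each error, which targets 71% correct. Change it by a factor of two until the second reversal, then by 1.4, with a 12 semitone ceiling. Stop at ten reversals or 45 trials and take the geometric mean of the last six reversals. Four tracks, covering rises and falls for both speakers, take about 14 minutes, leaving time for volume setting, a headphone check and practice with feedback.

If adaptive tracking is awkward to implement, use six fixed sizes from 0.25 to 8 semitones and fit a curve. If recognising direction matters more, play one syllable and ask "rising or falling?" In that version, listeners tend to call high sounds rising and low sounds falling even when height is random, so check whether upward shifts improve scores for rises and worsen them for falls.

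Allow untimed keyboard responses, ignore double presses, and test at a consistent point in the medication cycle. Screen hearing and cognition, include age-matched controls if you want to demonstrate a deficit, and pilot with five patients at home.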